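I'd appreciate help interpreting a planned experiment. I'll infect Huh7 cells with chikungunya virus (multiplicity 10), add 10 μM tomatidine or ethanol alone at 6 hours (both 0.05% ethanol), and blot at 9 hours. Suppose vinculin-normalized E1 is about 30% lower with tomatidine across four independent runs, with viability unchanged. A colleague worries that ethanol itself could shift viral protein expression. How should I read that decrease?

For ethanol to produce a false decrease, it would have to act differently in the two arms. Both receive 0.05%, roughly 9 mM, for the same three hours, so any shift in baseline is shared. What the matched control cannot reveal is an interaction in which tomatidine works only in the presence of ethanol. That would have to be substantial to explain a 30% difference, and there is little reason to expect it from so mild an exposure. An untreated well would measure the solvent's own effect, but the comparison does not depend on it.

Another way to be misled despite normal viability and loading is to interpret less E1 as a specific block in its synthesis. The blot measures accumulated cellular protein, which also depends on viral RNA abundance, degradation and export. A modest general slowing of translation would likewise leave long-lived vinculin unchanged over three hours. These possibilities limit the mechanistic claim, but each still involves a real fall in E1. Reduced entry or spread is an unlikely explanation, since at a multiplicity of 10 most susceptible cells should have been infected well before treatment.

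The decrease should be read as a modest, reproducible effect of tomatidine on E1 accumulation after entry, assuming that the bands lie within the linear detection range. Ethanol does not account for it. Because E1 made before 6 hours contributes to both samples, the reduction in subsequent accumulation may be somewhat greater than 30%. The result is consistent with reduced viral protein production, although it does not identify the affected step or predict the size of any fall in infectious yield.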